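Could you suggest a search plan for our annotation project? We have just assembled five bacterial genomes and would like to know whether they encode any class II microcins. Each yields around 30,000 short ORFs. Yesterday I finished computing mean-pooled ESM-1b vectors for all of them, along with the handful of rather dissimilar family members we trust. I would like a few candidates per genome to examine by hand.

Sort the ORFs by Manhattan distance to each query, Σ|qᵢ − xᵢ|, lowest first, using the vectors exactly as pooled. Euclidean distance also works, provided you skip unit normalization, which makes it rank like cosine. At this scale, the usual cosine score can overlook a real microcin for every query you try, so its empty shortlist would tell you little. Not every lab sees this advantage. Before trusting a negative, confirm that your pipeline puts a known microcin in the top five of a complete genome, with self-matches excluded.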